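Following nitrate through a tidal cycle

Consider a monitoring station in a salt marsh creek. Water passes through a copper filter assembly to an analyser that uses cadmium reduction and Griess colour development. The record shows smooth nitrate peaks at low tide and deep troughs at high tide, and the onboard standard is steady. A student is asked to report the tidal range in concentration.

Reporting these values directly could understate nitrate by a fifth to nine tenths, especially at high tide. Creek thiols and chloride apparently keep copper from the filter as Cu(I), which destroys the diazonium intermediate before colour develops. Onboard standards bypass the filter, and clean solutions lack the thiols, so neither reveals the loss.

Run fresh creek water from several tidal stages through both copper and all-plastic intakes, with normal standing times. Compare 100 × (copper/plastic − 1) with replicate scatter, and measure the tidal range again using plastic.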